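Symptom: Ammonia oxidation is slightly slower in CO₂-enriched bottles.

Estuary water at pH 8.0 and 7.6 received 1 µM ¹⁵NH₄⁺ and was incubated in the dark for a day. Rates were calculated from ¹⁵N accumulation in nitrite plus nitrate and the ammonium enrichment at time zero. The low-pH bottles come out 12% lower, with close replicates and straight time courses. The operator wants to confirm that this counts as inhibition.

Cause: Such data arise either when oxidation slows or when the treated community dilutes its tracer faster with regenerated, unlabeled ammonium. The calculated rate is roughly the true rate multiplied by mean F/initial F, where F is ammonium's ¹⁵N fraction. Replicates share this error, and accumulation looks nearly straight even if F halves.

Remedy: Measure F throughout the incubation and divide each accumulation rate by its own time-averaged F. For an independent check, run parallel bottles at both pH values, one set with ¹⁵NH₄⁺ plus unlabeled nitrite and one with ¹⁵NO₂⁻ plus unlabeled ammonium, matching the additions. Measure nitrite and nitrate concentrations and labeling at four times, including zero. In the nitrite-labeled set, let f be nitrite's mean ¹⁵N fraction over Δt:

Nitrite oxidation = Δ[¹⁵NO₃⁻]/(f × Δt).

Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation.

Confirm that label leaving nitrite reaches nitrate. Claim inhibition only if the decrease survives either approach. Until then, report apparent rates and say that slower oxidation and faster dilution cannot be distinguished.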